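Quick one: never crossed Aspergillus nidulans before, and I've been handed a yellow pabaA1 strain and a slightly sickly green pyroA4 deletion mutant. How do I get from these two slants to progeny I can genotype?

Force a heterokaryon, let it fruit and find a hybrid cleistothecium. Allow about four weeks. First check that the mutant still needs pyridoxine, because a deletion made with a pyroA marker removes that selection.

1. Grow fresh conidia of both on complete medium with PABA and pyridoxine at 37 °C.
2. Mix them on the same medium, using severalfold more of the sickly parent, and grow for one to two days.
3. Move small, thin pieces of mixed mycelium onto thick minimal plates lacking both vitamins.
4. Once vigorous sectors with both colours appear, tape the plates and keep them dark at 37 °C for about two weeks.
5. Pick ten large black cleistothecia, roll them clean on 4% water agar and crush each in 200 µl of sterile water.
6. Streak a little of each on supplemented complete medium and refrigerate the rest. Hybrids give both yellow and green colonies, while selfs give one colour.
7. Plate a hybrid at about 50 colonies per plate, purify 24, test their vitamin requirements and PCR for the deletion. About half should carry it, so pick small colonies as well as large ones.

If the mutant grows without pyridoxine, mix the parents equally, let them fruit on supplemented medium and screen more cleistothecia by colour.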